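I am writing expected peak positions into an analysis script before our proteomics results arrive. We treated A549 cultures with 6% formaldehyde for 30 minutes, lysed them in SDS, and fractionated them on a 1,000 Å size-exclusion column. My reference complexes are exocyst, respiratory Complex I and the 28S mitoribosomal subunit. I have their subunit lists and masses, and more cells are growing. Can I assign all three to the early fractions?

Assign exocyst to the early fractions, but predict late, monomer-sized peaks for the 28S proteins and most Complex I proteins. SDS releases every subunit that lacks a covalent link to its partners. Fixation that holds cytosolic and many membrane complexes together can fail for those in or facing the mitochondrial matrix, even at your dose. Assembled mass becomes a useful predictor only after you have established crosslinking in the relevant compartment.

1. Titrate formaldehyde on your spare cells and immunoblot. Aim for tubulin mostly above dimer size and GAPDH mostly at tetramer size or below. Both report only on the cytosol, so add a known complex from every compartment you care about. This addition matters most.
2. Extract in 4% SDS at 37 °C or below, and run the column in 0.2% SDS. Save the 95 °C reversal until the fractions are collected.
3. Calibrate in that buffer, since unfolding alters apparent size. Your column covers roughly 8 kDa to 2 MDa.
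4. For each peak, calculate apparent mass divided by monomer mass. Ratios near one throughout a complex point to dissociation. Omit void peaks and ratios of about two or less when predicting interactions.
5. Take the median pairwise Pearson correlation of each complex's subunit profiles, and inspect peak position alongside it. Free proteins of similar size also correlate well.
6. Separate an unfixed extract natively. If a complex is intact there but monomeric in the fixed SDS sample, it probably received too few links, and you should use the native data. You could try other formaldehyde concentrations or an NHS-diazirine reagent, but neither is a proven remedy.

The evidence for the matrix pattern is narrow, and it is unclear whether reagent access or chemistry is responsible. Mark other matrix complexes as at risk, and let steps 1 and 6 decide for your cells.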